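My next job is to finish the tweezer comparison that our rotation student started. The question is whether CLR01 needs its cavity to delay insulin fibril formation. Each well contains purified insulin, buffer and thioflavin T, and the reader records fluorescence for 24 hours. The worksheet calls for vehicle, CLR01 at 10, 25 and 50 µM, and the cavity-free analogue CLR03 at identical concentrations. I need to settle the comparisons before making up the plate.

Is there any reason to hold CLR03 below the top dose? There would be if my signal relied on living cells. It can reduce the viability of serum-deprived fibroblasts above 16.7 µM, at doses where CLR01 does not, and that distorts a comparison between them. My wells contain only protein, buffer and dye, so there is no viability to lose. I will match all three doses as written.

I will use one insulin preparation per run, keep the vehicle constant and include protein-free blanks for each compound concentration. After subtracting those blanks, I will extract the lag time and plateau from each curve. Then I will compare CLR01 with CLR03 at each dose, showing vehicle as the baseline, and repeat with fresh preparations because nucleation varies between runs.

As usual with thioflavin T, I will confirm a lower signal by pelleting the aggregates and measuring the protein left in solution. If only CLR01 delays fibril formation, that supports a role for the cavity, and the 50 µM pair counts as fully as the others.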